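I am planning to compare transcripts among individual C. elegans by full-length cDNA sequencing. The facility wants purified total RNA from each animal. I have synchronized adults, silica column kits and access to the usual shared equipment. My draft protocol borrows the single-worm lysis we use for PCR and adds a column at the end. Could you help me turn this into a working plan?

Replace the PCR lysis with bead milling of intact animals. Warm detergent and proteinase K treatment can substantially degrade RNA while leaving yield normal, even if you shear and purify afterward. Milling alone recovers about as much and keeps it essentially intact.

Start by placing each washed worm in 350 µL RLT containing 1% beta-mercaptoethanol, which quickly inactivates nucleases, with a 5 mm RNase-free steel bead. Mill at once at room temperature for 2 minutes at 20–30 Hz, reverse the rack, and repeat. Spin for 3 minutes at full speed, mix the supernatant with an equal volume of 70% ethanol, and purify on an RNeasy column using the minimum elution volume.

Tell the facility that one worm gives too little RNA for reliable routine quality checks, so the evidence for integrity rests on pools. Tune your settings on three pools of about 30 worms, measuring yield and seeking an RNA Quality Number of at least 8. Include another pool in the real run, and inspect each animal's cDNA sizes and gene-body coverage.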